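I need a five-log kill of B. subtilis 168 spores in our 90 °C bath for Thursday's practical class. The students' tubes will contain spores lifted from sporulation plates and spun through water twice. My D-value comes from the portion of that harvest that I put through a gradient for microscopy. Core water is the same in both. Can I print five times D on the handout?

That figure would probably leave more survivors than your handout promises. Twice-washed spores withstand wet heat better than their gradient-purified siblings, especially when grown on plates, even if core water, calcium dipicolinate and germination all agree. Run a time course on the class suspension itself, in the students' tubes and liquid at 90 °C. Plot log survival and read where it has fallen five logs, since the curve may bend. Allow for warm-up and batch variation, then confirm that time in the coldest tube of a full rack before printing.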